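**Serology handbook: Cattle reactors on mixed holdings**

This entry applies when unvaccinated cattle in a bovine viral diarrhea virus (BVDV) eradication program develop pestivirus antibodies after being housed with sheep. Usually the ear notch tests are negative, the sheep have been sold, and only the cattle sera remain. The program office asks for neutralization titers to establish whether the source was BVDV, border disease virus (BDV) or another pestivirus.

1. Request classical swine fever virus (CSFV) genotypes 1 and 2 in the initial run at an authorized laboratory. This choice matters most. Antibodies to CSFV-related ovine pestivirus can react strongly with genotype 2 but more weakly with genotype 1 than with BDV. Alfort/187 alone could therefore produce a BDV verdict and prompt no follow-up.
2. Prefer two genotype 2 strains, such as Diepholz and Catalonia01, because even these can differ severalfold.
3. Cover the competing sources with BVDV-1, BVDV-2, two BDV strains including a local one, and the ovine virus where available.
4. Titrate everything together to endpoint, because capped titers hide differences.
5. Divide the best species' highest titer by the second species' highest. Averaging genotypes would bury the signal. Accept a ratio of four or more when animals agree.
6. Send any CSFV lead to the veterinary authority, because serology cannot separate CSFV from its ovine relative.
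7. Mark the typing as provisional and sequence any later abortion material, since this guidance draws on limited sheep data and cattle may respond differently.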